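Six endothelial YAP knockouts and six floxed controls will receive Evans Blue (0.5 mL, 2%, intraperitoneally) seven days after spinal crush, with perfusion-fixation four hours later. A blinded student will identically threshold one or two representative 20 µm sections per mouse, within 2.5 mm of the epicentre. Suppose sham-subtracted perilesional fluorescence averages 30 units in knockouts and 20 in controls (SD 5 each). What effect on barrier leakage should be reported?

One or two sections sample little of a lesion, and leakage falls with distance from the epicentre. To create this result, sampling would have to favour brighter regions in knockouts by about half. Blinded selection and identical thresholds make such a systematic bias unlikely, provided the section positions are broadly comparable. Random sampling variation is already included in the SD of 5. The sections cannot give total dye per cord, but they can support a relative comparison near the lesion.

Dye left inside vessels could also contribute, particularly if YAP loss changes vascular density. However, perfusion clears most of it and sham subtraction removes the ordinary background. The residue would need to supply a third of the knockout signal to explain the difference, which is unlikely if the fluorescence lies diffusely in the tissue.

The difference is 10 units, with a standard error of about 2.9 using six mice per group. This gives a 95% confidence interval of roughly 4 to 16 units and a two-sided p of about 0.006.

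The report should state that endothelial YAP knockouts had about 50% more perilesional Evans Blue fluorescence than floxed controls, a 1.5-fold increase in the sham-subtracted signal, indicating greater blood–spinal cord barrier leakage seven days after injury. The figure describes local dye accumulation over four hours and should not be presented as a permeability coefficient or a whole-cord total.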